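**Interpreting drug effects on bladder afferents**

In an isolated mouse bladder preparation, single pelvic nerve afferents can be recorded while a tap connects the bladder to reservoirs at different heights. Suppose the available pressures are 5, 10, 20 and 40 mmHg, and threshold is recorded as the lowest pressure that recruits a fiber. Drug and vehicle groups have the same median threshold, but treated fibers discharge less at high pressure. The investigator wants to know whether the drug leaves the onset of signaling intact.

A threshold measurement is limited by the spacing of the test stimuli. Fibers recruited at 12 and 18 mmHg both score 20, although one needs 50% more pressure. Spike counts can register much smaller changes, so a threshold shift may look like a pure loss of gain. Von Frey filaments create the same ambiguity in skin.

To resolve it, raise pressure continuously under feedback control and record the pressure at the first evoked spike. Choose the range and rate in pilot recordings, then hold them constant across groups. Count unrecruited fibers as above the maximum, and measure sustained firing with separate steps. For each fiber class, describe threshold as preserved only when the confidence interval for the difference excludes a meaningful change.

The case for ramps rests on indirect evidence, which can be checked by applying both protocols to the same fibers. Slow ramps may also miss rapidly adapting units. With reservoir data alone, the defensible conclusion is that firing decreased and an effect on threshold remains open.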